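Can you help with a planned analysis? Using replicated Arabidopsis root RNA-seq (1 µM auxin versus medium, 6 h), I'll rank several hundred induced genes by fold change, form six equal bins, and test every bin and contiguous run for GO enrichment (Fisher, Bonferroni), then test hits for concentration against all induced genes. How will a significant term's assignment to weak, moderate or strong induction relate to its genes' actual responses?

Your readout responds to where a term's genes sit in the fold-change ranking. The first test could pick up a term simply because it is common among auxin-induced genes, with one bin crossing the threshold by chance. Your second test deals with that. If the term had no preference for any response strength, its genes would be scattered across the bins, its enrichment would tend to be strongest over the full range, and it would show no concentration against the induced background.

The choice of six bins could matter if a boundary split a cluster of related genes, but testing every contiguous run puts such clusters back together. With several hundred genes, each bin holds roughly 50 to 100. Different cuts might shift an interval's edge by part of a bin, or change whether a small, borderline term survives Bonferroni correction. Turning a weak assignment into a strong one would require the genes to move across much of the ranking, which rebinning cannot do.

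Noise in fold changes could also shape the signal, especially for genes with very low control counts. With replicated data and genes already called induced, this should mostly swap neighbours or alter the size of an already large ratio. It is much more likely to blur a real concentration than to gather a whole functional group in the wrong range.

A significant assignment should therefore reflect the genes' actual responses: the term's induced members are overrepresented in that interval, so a term assigned to strong induction really has an excess of strongly induced genes, and likewise for weak or moderate. Some members will lie outside the interval, and an unassigned term may just have too few genes. The labels are relative to your induced set at six hours, so go ahead and report each interval's fold-change limits and the share of the term's induced genes within it.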